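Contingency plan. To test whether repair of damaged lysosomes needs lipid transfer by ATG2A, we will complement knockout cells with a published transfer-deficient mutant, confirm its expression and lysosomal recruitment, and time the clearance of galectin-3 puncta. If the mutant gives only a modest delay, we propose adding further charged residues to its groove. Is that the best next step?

Review. You would be enlarging a mutation while watching only the function you mean to destroy. Other functions relying on the same structure can be lost too, and their effects swell the apparent role of your target. The S94A mutant of the regulator YAP, for instance, weakens association with two partners, so responses needing SRF are misassigned to TEAD.

Here a longer delay might reflect a failure to hold lysosomes against the endoplasmic reticulum, yet be presented as stronger evidence for transfer.

Even published ATG2A transfer mutants can tether poorly, although the evidence is limited, and neither expression nor recruitment excludes this. Test your present mutant before extending it. Titrate it alongside purified wild type, with a no-protein control, measuring fluorescent liposome capture on immobilised membranes, and assay transfer with matching lipids and partners. If capture is weak, try fewer substitutions. Ascribe delayed repair to transfer only with a variant that loses transfer and still tethers normally.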